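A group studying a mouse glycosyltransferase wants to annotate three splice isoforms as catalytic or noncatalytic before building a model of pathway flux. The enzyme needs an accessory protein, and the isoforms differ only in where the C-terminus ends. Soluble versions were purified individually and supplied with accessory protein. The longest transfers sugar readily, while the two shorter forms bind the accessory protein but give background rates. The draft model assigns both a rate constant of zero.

A measured rate is the product of how much enzyme is functional and how fast that enzyme works. At fixed substrate concentration,

v/E = f × θ × k,

where E is total enzyme, f is the fraction in a working state, θ is the fraction of that bound to partner, and k is the rate per working complex. The annotation concerns k, but a zero rate could equally come from f.

Saturating partner brings θ near one. However, f depends on the protein's history. If the partner covers an aggregation-prone surface, a long form made alone may recover because its tail recruits the partner, while a short form needs protection as it is made. Success with the long form thus says nothing about f for the others. Binding does not establish f either, since inactive protein can bind.

It follows that the short forms must themselves be made with the partner present.

1. Co-express each isoform with the partner, using an N-terminal enzyme tag.
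2. Capture through the tag and gel filter away aggregates. Resolve mixed stoichiometries by ion exchange.
3. Quantify both proteins on a calibrated gel, equalize E, and add partner until v plateaus.
4. Assay individually purified isoforms alongside, with and without saturating partner.
5. Check background with partner alone and a co-expressed dead mutant.
6. For each route, calculate R = (v/E of the short form)/(v/E of the long form).

Substantial R by either route shows that k is not zero. If it appears only after co-expression, the tail probably aids assembly or recovery. R near zero by both routes supports a noncatalytic label, provided a soluble, unaggregated complex formed. If no partner co-purifies, suspect binding or folding.

Rescue may be partial, so measure substrate kinetics before assigning constants, and remember that cells may behave differently. The mechanism is inferred from little evidence. To check it, follow light scattering while slowly heating enzyme with zero to two equivalents of partner, which should delay aggregation when an unrelated protein does not.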